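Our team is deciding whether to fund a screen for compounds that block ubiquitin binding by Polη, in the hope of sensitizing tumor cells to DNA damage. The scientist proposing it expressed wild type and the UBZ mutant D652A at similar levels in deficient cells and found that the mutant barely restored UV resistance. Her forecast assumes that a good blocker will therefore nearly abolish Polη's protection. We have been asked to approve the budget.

Approval should wait until the forecast has been checked against Polη lacking the UBZ. Residues 1–511 with an added nuclear localization signal can provide substantial UV resistance, whereas UBZ point mutants can be depleted from chromatin and perform far worse. A compound that simply blocks binding need not reproduce that extra harm.

Ask her to run this truncation beside D652A and a full-length mutant of PIP2, the PCNA-binding box that truncation removes. She should immunoblot nuclease-released chromatin from irradiated and unirradiated pools, then score lost rescue as (wild type − construct)/(wild type − vector) from the doses giving 37% survival. Comparing the full-length triple PIP mutant with the truncation mutated in PIP1 and PIP3 will show whether PCNA binding masks a need for the domain.

If D652A is underrepresented on chromatin and loses more rescue than the truncation, budget around the difference between the truncation and the PIP2 control, which probably means partial sensitization. That remains a rough forecast, because the truncation also sheds regulatory sites and tumor cells may behave differently from fibroblasts.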